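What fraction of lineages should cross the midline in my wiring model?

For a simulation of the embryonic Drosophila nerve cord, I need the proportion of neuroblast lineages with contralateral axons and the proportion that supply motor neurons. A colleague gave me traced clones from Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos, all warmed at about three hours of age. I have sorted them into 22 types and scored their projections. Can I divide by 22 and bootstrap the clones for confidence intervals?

Best answer: Both your denominator and your scores need repair first, and bootstrapping will reveal neither problem.

There are roughly thirty lineages, and yours are unlikely to be a random subset. The color change apparently occurs once neuroblasts delaminate, so warming at three hours favors the early ones. It also often comes after the first division, which hides first-born neurons and their axons. An abdominal NB1-1 clone without aCC, for example, would be wrongly scored as supplying no motor neuron.

Start by matching your types to dye-labeled reference lineages, using cluster location and the surviving projections. Check particularly for NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.

Next, ask your colleague for a separate late cohort. Eggs from a one-hour collection at 25°C should get their only shock at stage 11, around 6–7 hours after laying. A reasonable first setting is 28 minutes in a 37°C bath on sealed agar plates, adjusted until clones stand apart. The embryos then spend 20 hours at 14.5°C and 2 hours at 25°C before live imaging at stages 16–17, with default GFP providing landmarks.

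Keep scoring early lineages from embryos shocked at stages 5–8. If you need more, shock at 2.5–3.5 hours, then allow 16–18 hours at 14.5°C and 5.5 hours at 25°C. Track recovery by cohort, and aim further shocks nearer the delamination of any scarce type.

Then score each lineage once, marking each projection as observed, known only from references, absent or unresolved. Labeling single neuroectodermal cells with DiI can settle doubtful absences.

Finally, with N total lineages, P positive and U unresolved, run your model from P/N to (P + U)/N for each trait.

Keep unrecovered lineages in N, because even two cohorts may miss some, notably NB5-5. The evidence for the recombination timing is indirect, so compare your fractions with and without the late cohort to see how much it matters.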